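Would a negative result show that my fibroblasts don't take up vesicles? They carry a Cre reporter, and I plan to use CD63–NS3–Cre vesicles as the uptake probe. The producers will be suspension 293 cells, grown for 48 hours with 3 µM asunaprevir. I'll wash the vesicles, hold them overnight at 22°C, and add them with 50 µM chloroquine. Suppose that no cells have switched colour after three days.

Best answer: Your probe needs a final processing step, which you suppress during manufacture and never measure afterwards. Whenever an assay relies on such a step resuming, a blank can mean that the probe was never ready, regardless of what the test subject did.

Here that step is cutting Cre from its membrane anchor. Vesicles made under asunaprevir contain almost entirely tethered Cre, and warming them for as long as 72 hours releases no more to speak of. Why is unknown, and leftover drug may not be the whole explanation, since drug-free preparations stall too. You could therefore blame uptake when you had supplied hardly any soluble Cre.

Make the probe without asunaprevir. The uninhibited protease appears slow enough to allow both loading and release. Isolate at 4°C and use the vesicles fresh or from −80°C. Titrate chloroquine toxicity, and remember that the reporter requires endosomal escape as well as uptake. Before interpreting any blank, blot your drug-free batch for free Cre, and confirm that it survives proteinase K unless detergent is added.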